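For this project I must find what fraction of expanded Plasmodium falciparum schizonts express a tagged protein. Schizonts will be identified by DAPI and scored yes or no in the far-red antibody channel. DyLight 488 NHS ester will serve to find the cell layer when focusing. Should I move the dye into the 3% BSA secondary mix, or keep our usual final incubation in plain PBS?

Variation in expansion between gels is the standard worry, but it can't change a yes-or-no tally.

The choice does involve a general stain's diluent, which can alter what that stain displays. That matters whenever a measurement is drawn from its pattern. This dye, for unexplained reasons, outlines red cell, parasite and nuclear membranes in 3% BSA and emphasises protein-dense structures in PBS. If I were subtracting it from DAPI to separate neighbouring nuclei, I would want BSA.

My two options will indeed give different green images, but neither enters the result. DAPI supplies the denominator, the antibody supplies the numerator, and either pattern will lead me to the cell layer. I'll keep the usual PBS incubation, focus on the green signal, and score the schizonts in the other two channels.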